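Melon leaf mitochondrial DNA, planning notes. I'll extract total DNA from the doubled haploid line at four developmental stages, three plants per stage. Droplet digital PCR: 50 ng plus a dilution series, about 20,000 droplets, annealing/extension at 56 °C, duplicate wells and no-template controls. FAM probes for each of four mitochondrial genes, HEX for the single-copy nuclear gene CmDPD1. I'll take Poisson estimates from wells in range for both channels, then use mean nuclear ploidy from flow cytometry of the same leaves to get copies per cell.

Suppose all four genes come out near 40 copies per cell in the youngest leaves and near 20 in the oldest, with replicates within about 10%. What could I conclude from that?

Your figure is the mitochondrial-to-nuclear ratio multiplied by mean ploidy, so the question is what could distort that ratio twofold between stages.

The reference gene is one candidate. An unnoticed second copy or consistently incomplete detection would rescale every value, but would leave the decline intact. To create the trend, CmDPD1 would have to be counted twice as efficiently in old leaves. That is unlikely for a single-copy locus in one doubled haploid line, particularly as endpoint counting tolerates moderate differences in amplification efficiency. Endoreduplication is the real stage-dependent change in the denominator, and your flow cytometry corrects for it.

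Extraction also does more than release DNA. It carries over polysaccharides and phenolics, especially from older leaves, and it shears the template. Inhibition should ease across your dilution series, and both targets share a well. Shearing to tens of kilobases rarely breaks a short amplicon, and it helps separate copies of melon's very large mitochondrial genome. Total DNA extraction also avoids the selective losses of organelle isolation. None of this is likely to halve all four targets.

Droplet capacity matters at the top of the series. At roughly 0.5 pg per haploid genome, 50 ng gives about five nuclear copies per droplet and saturates the mitochondrial channel. At around 0.5 to 1 ng, however, you would have roughly 1,000 to 2,000 nuclear copies and 20,000 to 40,000 mitochondrial copies in young diploid tissue. Both are countable, so your in-range rule deals with this.

You could conclude that these four mitochondrial genes fall about twofold in average copies per cell, from roughly 40 to 20, between the youngest and oldest leaves, well beyond your replicate scatter. Their agreement supports a general decline in mitochondrial DNA per cell. It does not establish that the copies are intact genomes, how many mitochondria there are, or whether the fall comes from degradation or dilution through cell division.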